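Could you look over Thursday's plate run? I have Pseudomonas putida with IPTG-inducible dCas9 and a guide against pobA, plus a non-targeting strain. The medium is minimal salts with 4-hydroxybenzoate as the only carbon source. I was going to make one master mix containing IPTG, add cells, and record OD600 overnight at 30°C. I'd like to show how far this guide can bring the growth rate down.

Leave IPTG out of the master mix. Your cells need pobA to feed, and for such targets, inducing in early exponential growth can nearly halve the minimum rate compared with inducing at inoculation. Possibly, induction during lag lets weakly repressed cells take over.

Wash uninduced exponential cells, dilute to OD600 0.1, and dispense 180 µL per well. Read every 15 minutes. Once ln(OD) starts climbing linearly, add 20 µL of 2.5 mM IPTG, giving uninduced wells water. Blank-corrected OD must still be below one eighth of the expected plateau, because existing enzyme takes about three doublings to thin out. Expect little change for a couple of hours, and record for at least 24 hours overall.

Fit ln(blank-corrected OD) against time in short sliding windows. Compare the lowest post-induction slope with the pre-induction slope and with the induced non-targeting strain at similar density, so that running out of substrate doesn't count as knockdown.

The evidence for this timing is narrow, so also dose a few wells at inoculation and see which schedule suits pobA.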